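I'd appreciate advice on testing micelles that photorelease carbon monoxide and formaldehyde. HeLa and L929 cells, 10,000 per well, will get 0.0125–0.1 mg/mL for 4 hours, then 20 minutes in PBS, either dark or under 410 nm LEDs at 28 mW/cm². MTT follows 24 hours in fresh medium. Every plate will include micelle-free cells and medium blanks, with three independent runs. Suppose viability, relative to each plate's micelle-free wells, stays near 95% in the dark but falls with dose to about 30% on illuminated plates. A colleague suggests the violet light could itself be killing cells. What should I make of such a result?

Twenty minutes at 28 mW/cm² delivers about 34 J/cm². At 410 nm, that can excite cellular flavins and porphyrins and cause some stress, so the colleague's suggestion is reasonable. However, the micelle-free wells on each illuminated plate receive the same light, warming and time in PBS. Any killing by light alone is already in the denominator, and it cannot produce a decline that tracks micelle dose. Uneven illumination would have to coincide with the dose layout and cause roughly a threefold difference in survival, which is unlikely under a reasonably uniform array. Irradiating in PBS also avoids photoproducts from the medium.

Normalisation could still conceal some light injury that makes cells more sensitive to the released compounds. This would matter if the illuminated controls were substantially damaged, and comparing their blank-corrected absorbances with those of the dark controls will show whether they were. A modest drop would qualify the apparent potency without removing the micelle-dependent effect.

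A separate question is which product is responsible. Formaldehyde, carbon monoxide, the spent chromophore and any reactive oxygen it generates all arise on illumination, so this comparison cannot apportion the effect among them.

The result would support light-triggered, dose-dependent cytotoxicity of the micelles, with little dark toxicity up to 0.1 mg/mL and about 70% less MTT signal than light alone at the top dose. Violet light by itself does not explain it, and the necessary control is already on the plates. Scavengers or non-releasing control micelles would be needed only to assign the toxicity specifically to carbon monoxide or formaldehyde.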